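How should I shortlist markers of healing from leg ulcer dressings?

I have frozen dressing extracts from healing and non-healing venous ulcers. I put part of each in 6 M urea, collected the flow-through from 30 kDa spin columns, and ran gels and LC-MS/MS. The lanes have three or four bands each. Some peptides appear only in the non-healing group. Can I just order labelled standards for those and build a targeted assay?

Best answer: Re-extract before ordering anything. Your shortlist depends on peptides being absent from one group, and your preparation tends to create false absences. Urea by itself gives poor recovery through these filters, which shows up as both bare lanes and fewer identifications. Adding RapiGest or trifluoroacetic acid (TFA) before the spin helps. Reduced sticking to proteins or the membrane is the likely reason, though that is unproven.

Start with one plentiful, unfiltered extract.

1. Prepare three aliquots, each with 280 µg of protein in 100 µL, since dressing extracts vary widely in concentration.
2. Add 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, to each. Include RapiGest at 0.05% final in one and TFA at 0.1% in another. Keep the third as your control.
3. Give them 30 minutes at room temperature.
4. Load buffer-rinsed 30 kDa regenerated cellulose filters and spin for 30 minutes at 10,000 g. Wash each with 100 µL of its own buffer and combine that with its flow-through.
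5. Run about 22 µL on a 10–20% Tricine gel next to 1 µL of unfiltered extract, and silver-stain it. Extra bands with an additive mean your earlier extraction was limiting.
6. Treat 80 µL with 5 µL of 10% formic acid, desalt on StageTips, and acquire LC-MS/MS data with no digestion.
7. Search with nonspecific cleavage, variable methionine oxidation and deamidation, and a 1% false discovery rate.
8. Pick the buffer giving the most unique peptides, as protein counts may barely move, and redo both groups with it.

Then split preparations across two filters and repeat the injections. Duplicates with matching gels may share only a little over half their identifications, so keep only candidates whose group difference persists across replicates.

The recipe rests on limited evidence, covering peptides of roughly 700–6,400 Da, and absolute recovery is unknown. Your urea control will show how much you gain in your own extracts.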